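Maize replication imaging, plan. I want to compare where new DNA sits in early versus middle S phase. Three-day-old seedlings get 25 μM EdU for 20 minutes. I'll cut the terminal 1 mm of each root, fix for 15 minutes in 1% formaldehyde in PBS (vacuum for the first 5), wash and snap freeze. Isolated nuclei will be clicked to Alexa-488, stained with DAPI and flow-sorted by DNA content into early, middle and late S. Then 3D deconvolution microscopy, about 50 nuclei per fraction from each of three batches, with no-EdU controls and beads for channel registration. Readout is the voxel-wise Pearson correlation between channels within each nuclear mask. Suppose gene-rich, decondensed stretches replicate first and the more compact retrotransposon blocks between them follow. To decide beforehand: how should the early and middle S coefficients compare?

EdU marks DNA made during the 20-minute pulse, a small slice of an S phase lasting hours, while DAPI reports all DNA and is brightest where chromatin is compact. Pearson's coefficient asks whether voxels above the mean in one channel are also above the mean in the other. It is insensitive to overall brightness, so the greater DNA content of middle S nuclei won't itself raise it.

In early S, label should lie mainly in decondensed, DAPI-dim regions, giving a weak correlation. In middle S, it should lie on the compact retrotransposon blocks that supply much of the DAPI signal, so the channels should rise and fall together.

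Could the interspersed regions be too close to distinguish? Resolution is roughly 200–250 nm laterally and worse axially, so neighbouring stretches will partly blur together. However, erasing the difference would require nearly uniform mixing at that scale, and maize nuclei have visible bright and dim DAPI texture. Blur should narrow the gap without reversing it. The nucleolus, dark in both channels, will tend to lift the coefficients in both fractions, so early S need not come out negative.

I expect the middle S coefficient to be clearly positive and higher than the early S coefficient, even though both may look like label scattered throughout the nucleoplasm. I'll average nuclei within each fraction and compare early with middle within each of the three batches.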